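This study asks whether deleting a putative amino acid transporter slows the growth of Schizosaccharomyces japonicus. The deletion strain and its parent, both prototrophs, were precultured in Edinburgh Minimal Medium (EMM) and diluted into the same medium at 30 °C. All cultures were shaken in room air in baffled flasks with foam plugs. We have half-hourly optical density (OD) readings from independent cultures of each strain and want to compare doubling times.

**Suitability of the medium.** EMM would need validation if oxygen were excluded. This yeast grows anaerobically without added sterols and can approach its aerobic rate in EMM at 37 °C, but laboratories disagree about that medium for unknown reasons. Anyone working anaerobically should therefore pilot it under their intended conditions, after an anaerobic EMM preculture. Yeast extract with supplements and buffered, supplemented yeast nitrogen base are the tested substitutes.

Our flasks were shaken in air, so this concern does not apply. We will analyse the existing readings, with no change of medium or extra passage.

**Estimation.**

1. We will subtract the medium blank and plot ln(OD) against time for each flask.
2. We will select the straight portion, excluding the lag, the plateau and readings outside the instrument's linear range.
3. We will fit its slope, μ, and calculate doubling time as ln(2)/μ.

**Comparison.** Each independent culture will contribute one doubling time. We will report the difference between strain means with a 95% confidence interval.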